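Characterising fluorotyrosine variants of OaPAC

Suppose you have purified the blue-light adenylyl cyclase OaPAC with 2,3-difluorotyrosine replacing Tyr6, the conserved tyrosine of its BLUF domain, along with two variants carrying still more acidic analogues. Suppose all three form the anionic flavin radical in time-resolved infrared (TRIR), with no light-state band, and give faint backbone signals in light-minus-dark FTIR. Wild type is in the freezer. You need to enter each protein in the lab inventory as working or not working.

Leave the entries open until you have measured catalysis. In vitro, the 2,3-difluorotyrosine enzyme looks stalled and gives weak FTIR signals, yet has near-wild-type catalytic efficiency under continuous light. The cause is not established. However, flashes can miss a rare, long-lived state, and subtraction hides whatever light and dark samples share, so agreement between the spectra does not prove inactivity.

1. Record flavin absorption in darkness and under sustained light, starting with about 500 μW at 455 nm for 20 s. Even a small red shift suggests that a variant may work. Evidence for this screen is thin, and shift size need not track efficiency, so take every variant forward.

2. Prepare reactions with 1 μM enzyme, coupling pyrophosphate release to NADH oxidation, followed at 340 nm. Include wild type to show that the assay works and a no-enzyme blank to measure background.

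3. Run each at saturating ATP, both in darkness and under continuous blue light. This step matters most because it tests function directly.

4. Vary ATP for each active protein and fit v = kcat[E][ATP]/(KM + [ATP]) to the blank-corrected initial rates. Report both constants, because turnover can fall by about half while a lower KM preserves their ratio.

5. Record absolute dark rates. A variant can have residual activity without light, which a light-minus-dark rate would conceal.

6. Judge each protein separately. Expect the still more acidic analogues in OaPAC to show no detectable shift or activity, although they look just as stalled as the working variant.

7. Fill in the inventory from the rates. Enter "photoactive" if light raises activity and "constitutively active" if the protein works equally in both conditions. If it stays at blank level while wild type responds, enter "inactive" with the detection limit and assay conditions.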